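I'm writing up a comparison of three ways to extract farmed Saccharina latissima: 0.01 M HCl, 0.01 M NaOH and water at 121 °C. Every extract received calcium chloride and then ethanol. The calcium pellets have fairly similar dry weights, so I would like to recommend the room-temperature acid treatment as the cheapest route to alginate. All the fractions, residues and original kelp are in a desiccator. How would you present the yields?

Pellets like these form whenever calcium meets material it can precipitate, even if little alginate has dissolved. Very weak acid or alkali releases fucoidan, while alginate probably remains calcium-bound in the wall. The resulting pellets can carry more fucose than mannuronic acid, whereas hot water can give one considerably richer in alginate. Similar weights may therefore conceal severalfold differences. Support for this pattern is limited, so test it before recommending anything.

1. Record dry masses for the kelp, residues and washed precipitates.
2. Hydrolyse subsamples beside a reference alginate, using 72% sulfuric acid at 30 °C and then 4% at 121 °C, for one hour each.
3. Quantify both alginate uronic acids, fucose and glucose by anion-exchange chromatography. Measure ash too, since low fucose does not prove purity.
4. Multiply the recovery-corrected mannuronic plus guluronic acid fraction by 0.907 and by pellet mass. Express this as a percentage of dry starting kelp.
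5. Repeat for the ethanol solids, which can catch alginate that calcium missed.
6. Confirm that the recovered mass of each sugar does not exceed what the kelp lost.

Rank the treatments on these yields, and name each fraction by its composition.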